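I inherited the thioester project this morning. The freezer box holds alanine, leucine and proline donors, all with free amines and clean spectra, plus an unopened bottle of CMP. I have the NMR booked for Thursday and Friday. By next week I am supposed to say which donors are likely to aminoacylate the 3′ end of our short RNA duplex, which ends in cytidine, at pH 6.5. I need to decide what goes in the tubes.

CMP looks right, but its charge is wrong. Our terminal cytidine carries a singly charged diester, which should behave like the bare nucleoside. A monoester would depress yields badly, probably by raising the diol's pKa, and I would blame the donors.

So I'll use cytidine, leaving its barely reactive 5′-OH unprotected. Each tube gets 20 mM nucleoside, 200 mM donor and 0.5 M MES at pH 6.5. After a day, I'll take the diol esters' share of all H1′ signal. Since other labs' findings are mixed, I'll check CMP in parallel, then try promising donors on the duplex.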